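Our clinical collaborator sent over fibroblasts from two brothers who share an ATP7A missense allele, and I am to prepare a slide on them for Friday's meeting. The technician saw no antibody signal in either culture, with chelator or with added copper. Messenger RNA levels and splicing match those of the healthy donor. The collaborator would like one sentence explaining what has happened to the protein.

Two blank cultures still leave me with two explanations. The pump could be destroyed, or it could be spread too thinly to see, since endogenous ATP7A needs to cluster in one compartment to stain well. Intact RNA tilts me towards a failure to collect at the Golgi, though few cases support that rule. Before Friday I need an immunoblot of both brothers alongside donor and ATP7A-deleted cells. If their bands match the donor's, my sentence is "present but mislocalised". If they are weak, I can start considering degradation.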